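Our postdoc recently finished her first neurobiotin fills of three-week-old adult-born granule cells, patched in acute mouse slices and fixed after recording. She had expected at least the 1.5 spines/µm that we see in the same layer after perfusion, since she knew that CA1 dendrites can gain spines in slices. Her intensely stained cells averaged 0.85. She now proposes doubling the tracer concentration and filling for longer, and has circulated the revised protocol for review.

More tracer is unlikely to close this gap. Dim labels do hide spines, but low counts on intensely stained dendrites point toward the preparation. Her expectation came from unpatched CA1 neurons, whereas young granule cells patched and filled in slices can have around 45% lower density than perfused ones. Newly formed spines may retract, though the cause is unsettled.

A better starting prediction is the matched perfused baseline × 0.56, which gives 0.84 spines/µm and fits her counts. Support for this factor is slim, and values from 0.4 to 0.75 would be unsurprising. She should establish her own by dividing mean filled density by mean perfused density, keeping the interval after slicing, fill time and fixation constant.

To locate the loss, she can image brightly labeled, unpatched cells of the same age in those slices. A shortfall against perfused tissue implicates slicing or fixation, and an additional shortfall in filled cells implicates patching or filling. Future treatments should be expressed relative to identically filled controls, since ratios carry across preparations better than raw densities.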